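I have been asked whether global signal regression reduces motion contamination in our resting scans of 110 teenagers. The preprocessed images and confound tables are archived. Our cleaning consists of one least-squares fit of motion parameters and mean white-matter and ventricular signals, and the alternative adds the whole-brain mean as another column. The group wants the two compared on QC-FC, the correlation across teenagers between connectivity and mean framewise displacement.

Could processing these files again change my answer? It could if the cleaning included ICA-AROMA, whose random initialization shifts cohort QC-FC, especially ahead of DiCER. That would call for about ten reruns. Both of my options are ordinary regressions on fixed columns, however, so one run apiece is enough. I will compare signed mean and median absolute QC-FC, put a paired participant bootstrap interval on the difference, and check distance dependence and preserved signal as usual.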